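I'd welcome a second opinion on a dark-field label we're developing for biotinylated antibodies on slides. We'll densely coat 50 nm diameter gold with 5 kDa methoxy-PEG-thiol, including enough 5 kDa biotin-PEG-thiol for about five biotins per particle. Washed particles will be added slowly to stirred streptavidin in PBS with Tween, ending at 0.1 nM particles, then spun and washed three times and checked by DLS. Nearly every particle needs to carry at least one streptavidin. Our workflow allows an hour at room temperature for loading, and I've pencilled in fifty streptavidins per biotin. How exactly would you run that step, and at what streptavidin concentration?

At 0.1 nM particles and five biotins each, you have 0.5 nM biotin, so fiftyfold excess means 25 nM streptavidin. Random incorporation leaves under 1% of particles without biotin, which is acceptable if the mean really is five. Bridging is the usual worry, but slow addition into excess protein, with so few biotins on dilute particles, should keep it small.

That leaves whether an hour is enough. With freely exposed biotin, 25 nM would finish the job in seconds to minutes. Yours sits on a chain the same length as its densely packed neighbours, so it can spend much of its time within the brush, and that brush is designed to exclude proteins. Binding should remain effectively irreversible, but it could be orders of magnitude slower. The absolute streptavidin concentration then sets the loading, however generous the ratio looks.

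I don't know your rate constant, so let me bracket it. At ten thousand per molar per second, 25 nM fills about 60% of biotins in an hour and labels about 95% of particles. Ten times slower, it labels only about a third. At 1 µM, even that slower case fills about 97% of biotins. DLS would not expose the shortfall, since unloaded particles would look nicely monodisperse. I think underloading at 25 nM is a real risk, though not a certainty, and it is cheap to reduce.

I would use 1 µM final streptavidin, about 55 µg/mL or 2,000 per biotin. Add 0.2 nM particles over a few minutes to an equal volume of stirred 2 µM streptavidin in PBS with 0.05% Tween, then mix gently for the rest of the hour at room temperature. Add a fourth wash, exchanging at least 95% of the liquid each time, because leftover streptavidin would compete for your antibodies, and then run DLS as planned.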